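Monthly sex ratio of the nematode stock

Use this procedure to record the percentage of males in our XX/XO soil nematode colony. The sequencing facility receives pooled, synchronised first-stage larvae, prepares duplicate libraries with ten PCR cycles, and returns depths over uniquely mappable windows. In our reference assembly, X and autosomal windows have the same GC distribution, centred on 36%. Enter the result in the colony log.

1. Take the female baseline as 1, because matching GC distributions make GC bias affect our chromosomes equally. Prior calibration with females matters when composition differs: amplified Strongyloides ratti females, whose AT-rich X is two GC points lower, can read near 0.7 and mimic males.
2. Divide X depth by autosomal depth to obtain R, which cancels sequencing yield.
3. Report 2(1 − R), since males carry one X. Thus 0.90 means 20% males.
4. Check agreement across duplicates and GC bins, because laboratories' findings on coverage bias are mixed.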